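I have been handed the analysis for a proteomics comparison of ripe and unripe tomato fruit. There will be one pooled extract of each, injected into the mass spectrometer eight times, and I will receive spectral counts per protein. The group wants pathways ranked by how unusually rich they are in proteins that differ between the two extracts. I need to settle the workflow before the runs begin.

Eight runs a side tempts me to use gene set enrichment analysis (GSEA) with sample permutation. But repeat injections are technical replicates, so their dispersion could be tiny. In RNA-seq simulations at 0.01 or less, that analysis, with its signal-to-noise score, reports many sets that have no real surplus of changed genes, even when replicates are abundant. Spectral counts are a different measurement, so for me this is grounds for a check.

First, I will drop proteins with hardly any spectra, normalize, and estimate the median dispersion in edgeR. If I read off the biological coefficient of variation, I must square it, so 0.1 means a dispersion of 0.01.

Second, and most important, I will build about 100 random protein sets. They must come from the proteins we actually quantify and match the sizes of the pathways after those are restricted to the same proteins. I will run the sample-permuting analysis on them, count the calls at a false discovery rate below 0.05, and do it again with three new draws. Random sets have no biological theme, so frequent calls would show that I cannot trust the pathway list.

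Third, I will prepare the alternative. That means ordering proteins by a signed ripe-versus-unripe statistic and running preranked GSEA with weight zero, which uses only positions in the list and permutes proteins.

Fourth, I will run camera on the top pathways from that alternative. Subunits of a complex may move together, and permuting proteins would probably overstate their significance, whereas camera allows for correlation. Whichever test I use, the ranking will describe only these two extracts.

My rule is now fixed. If the dispersion exceeds 0.01 and the random sets almost never pass, I keep sample permutation. If it is 0.01 or lower, or many random sets pass, I deliver the unweighted preranked list and mark the pathways that camera confirms.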